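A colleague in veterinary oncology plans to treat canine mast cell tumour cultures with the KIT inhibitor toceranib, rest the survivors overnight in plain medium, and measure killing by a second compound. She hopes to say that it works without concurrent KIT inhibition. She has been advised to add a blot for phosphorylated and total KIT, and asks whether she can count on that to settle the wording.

Yes. The blot shows whether KIT phosphorylation has returned, which a medium change cannot guarantee. In ALK1903 lung cancer persisters, ALK phosphorylation remains low a day after alectinib is withdrawn and is back by roughly two weeks.

She should lyse spare vehicle wells as the second compound goes in, and compare their ratio of phosphorylated to total KIT with untreated parental cells and survivors kept on toceranib. A ratio near parental supports her wording. If it is low, she should repeat the blot at readout and report killing in toceranib-free medium with KIT phosphorylation still low at dosing.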